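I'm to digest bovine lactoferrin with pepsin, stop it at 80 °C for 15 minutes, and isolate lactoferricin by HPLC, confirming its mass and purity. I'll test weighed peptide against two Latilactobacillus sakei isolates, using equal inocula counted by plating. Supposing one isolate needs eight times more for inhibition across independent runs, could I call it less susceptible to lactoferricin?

The obvious objection is that a heavier inoculum mimics resistance, but mine will be matched by count.

What makes me pause is cooking a biological preparation before asking what it can do. Heat picks off a mixture's delicate members and leaves the sturdy ones. A whole lactoferrin digest can lose about twentyfold in potency against this species when stopped by heat instead of at pH 8.0, possibly because its activity depends on other fragments.

For that to mislead me, though, something fragile must contribute to the activity I want to measure. My wells will contain only lactoferricin, which tolerates this heating. Whatever happens to the other fragments, they are discarded at the column.

So yes, I could call that isolate less susceptible to the peptide in this broth. I'll heat as planned, purify, and run the same twofold dilutions against both isolates.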